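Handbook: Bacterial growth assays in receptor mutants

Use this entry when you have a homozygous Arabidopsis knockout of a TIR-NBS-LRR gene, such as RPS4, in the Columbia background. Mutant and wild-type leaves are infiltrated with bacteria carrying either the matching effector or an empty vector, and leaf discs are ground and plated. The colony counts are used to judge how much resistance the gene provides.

Most people choose 22°C, where backup resistance can hide a knockout's defect. Columbia lacking RPS4 can resist DC3000(avrRps4) normally at 22°C, partly through Columbia-specific SNC1, yet be fully susceptible at 24°C.

1. Grow and infect at 24°C for RPS4, because the backup fails before RPS4 does.
2. Log leaf-height temperature, because two degrees matter.
3. Confirm that wild type still resists, because 28°C disables it too.
4. Retest null results across temperatures before declaring redundancy, because compensation can be conditional.
5. Verify this window in our chambers, because results differ between laboratories.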